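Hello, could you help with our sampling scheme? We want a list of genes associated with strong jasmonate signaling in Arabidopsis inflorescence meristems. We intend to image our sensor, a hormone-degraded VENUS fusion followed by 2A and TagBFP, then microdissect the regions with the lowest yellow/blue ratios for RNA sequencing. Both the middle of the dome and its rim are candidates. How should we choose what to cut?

Get a baseline before cutting, or your list could simply describe central cells. A degron-free reporter with those colors reads low in the middle of this meristem. The reason is unknown, and your sensor might share the effect.

Make a nondegradable line matching your promoter, fluorophores and linker, with both proteins nuclear. Image and analyze it like the sensor, center the maps, divide each by its mean ratio, and compare them. Collect low-ratio regions where the control is flat. Where it dips too, leave that tissue out of the high-signaling pool unless independent evidence supports including it.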